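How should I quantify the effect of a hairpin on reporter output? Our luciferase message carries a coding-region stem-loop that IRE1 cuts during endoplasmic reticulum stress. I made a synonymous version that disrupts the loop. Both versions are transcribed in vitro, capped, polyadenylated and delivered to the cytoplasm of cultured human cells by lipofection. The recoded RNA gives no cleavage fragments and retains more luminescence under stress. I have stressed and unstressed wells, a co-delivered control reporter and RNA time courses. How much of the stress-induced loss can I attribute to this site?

You can use the direct comparison between your two RNAs.

Synonymous edits can mislead when a gene is transcribed in the nucleus. There, the new bases may create a splice acceptor that pairs with an upstream donor and diverts transcripts into decay. Rescue then understates the role of cleavage, and you would want an in-frame deletion and a donor mutant for comparison. Your RNA is made in a tube and delivered to the cytoplasm, so it bypasses the nuclear spliceosome. Those extra constructs are unnecessary for this purpose, and you can analyze the experiment as usual.

1. Confirm that both RNA preparations are intact and similarly capped and tailed, and that you delivered equal amounts.

2. Subtract background from each luminescence reading, then divide by the control reporter in the same well. The control should lack an IRE1 site.

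3. For each construct, divide the normalized stressed signal by the normalized unstressed signal. Call this retained fraction W for the original and R for the recoded version. Using each construct's own baseline accounts for constant differences in translation caused by codon choice.

4. Calculate the share of the loss that the edit prevents as (R − W)/(1 − W). A value of one means complete protection, and zero means none. The ratio becomes unreliable when W is close to one, because there is little loss to explain.

5. Check the interpretation against your RNA time courses, using a measurement that detects intact message. The recoded RNA should persist longer under stress. Keep in mind that RNA trapped in endosomes can make either construct look more stable.

6. Repeat the calculation for independent transfections, and report the mean and its uncertainty together with the stress dose and sampling time.

With cleavage confirmed absent, report the result as this site's contribution to the loss of reporter output under those conditions.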